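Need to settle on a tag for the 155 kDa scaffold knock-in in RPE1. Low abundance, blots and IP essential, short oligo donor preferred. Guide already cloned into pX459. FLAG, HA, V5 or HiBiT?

I'd use HA, as a 2xHA tag. It has excellent antibodies for both blots and IP, and the second copy helps at low abundance. With a short linker it adds about 70 bases, so it fits in a 200-base oligo with 50 to 60 bases of homology on each side.

FLAG is the one I'd avoid here. pX459 expresses 3xFLAG-Cas9 at roughly 160 kDa, so residual or integrated plasmid would give a band almost on top of your scaffold and come down in the IP. V5 is a good second choice at only 42 bases, particularly if you need HA for another protein or study apoptosis, since caspases can cleave HA. HiBiT is best if sensitive quantification and quick clone screening matter most, but it needs proprietary detection reagents and an anti-HiBiT antibody for IP.

Check that your guide cuts within about 10 bases of the insertion site, and that the terminus has no functional motif, such as a C-terminal PDZ ligand. Order the oligo with two phosphorothioate bonds at each end, and add a silent PAM or seed change unless the insertion destroys the target.

Standard hTERT RPE1 cells are often already puromycin resistant, so run a kill curve before relying on pX459 selection. If yours are, co-transfect a GFP plasmid and sort at 48 hours, or electroporate Cas9 protein with a synthetic version of your guide. Knock-in rates can be low in RPE1, and 1 µM NU7441 for 24 to 48 hours can help. Plan to screen around 100 clones by PCR, then sequence both alleles.

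For blots, start with 30 to 40 µg lysate, a 3 to 8% Tris-acetate gel, wet transfer and 3F10 or C29F4 at 1:1,000. For IP, use 1 to 2 mg lysate with 25 µl anti-HA magnetic beads, running parental cells alongside.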